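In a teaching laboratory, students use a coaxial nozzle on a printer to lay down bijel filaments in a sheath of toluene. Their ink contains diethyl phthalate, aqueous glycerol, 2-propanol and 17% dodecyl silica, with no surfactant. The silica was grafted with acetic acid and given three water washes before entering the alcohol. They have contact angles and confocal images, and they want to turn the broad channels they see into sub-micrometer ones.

Domain size in these bijels depends strongly on the pH of the last water the particles were in, because its effect on their charge persists in alcohol.

Question 1. What should the students change first?

Their washed dispersion is probably near pH 3. They should raise it to pH 7–8 with 0.1 M NaOH, starting with 7 for this coverage, and then centrifuge and redisperse twice in 2-propanol. Channels can become about ten times narrower. They must avoid excess base, which dissolves silica above pH 10.

Question 2. Why would ordinary reasoning miss this change?

Contact angles move only around ten degrees over this range, so wetting appears much the same. Electrostatic arguments suggest that weakly charged particles should adsorb sooner and trap smaller domains, yet the more ionized particles give the finer structure.

Question 3. How can they tell whether it worked?

They should look for unaggregated particles, slightly more negative mobility in 2-propanol, and fine pores from filament axis to surface. The mechanism remains unproven, so they should print with neighboring pH and coverage values instead of assuming that more charge always helps.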